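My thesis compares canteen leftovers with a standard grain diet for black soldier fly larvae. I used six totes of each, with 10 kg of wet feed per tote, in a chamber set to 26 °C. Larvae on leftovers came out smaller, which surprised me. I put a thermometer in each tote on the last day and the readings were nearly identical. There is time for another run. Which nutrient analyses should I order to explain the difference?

Hold off on the analyses until you know how hot those totes get. Bulk wet feed produces its own heat. Some feeds peak early, probably from microbial activity, while others warm when the larvae are large. Two diets can be over 20 °C apart partway through and still finish level. For your first run, write that temperatures before the last day were not measured and that both heat and nutrition remain candidates.

Use the next run as follows.

1. Take a core temperature in every tote at setup and at least daily afterwards. This matters more than anything else here. Record pH and edge temperature too, and note where the larvae are, as they may leave the middle.

2. Weigh a sample from each tote daily. Growth in percent per day is 100 × ln(later weight / earlier weight) / days elapsed.

3. Draw temperature, pH and growth on a shared time axis. Compare how high the peaks are, when they come and how long they last. Test the diet-by-time interaction with tote as the repeatedly measured unit.

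4. See whether growth dipped during or after hot spells, and count survivors. Tally time above several thresholds, such as 37, 40 and 44 °C. Published lethal air temperatures cannot be treated as core limits.

5. If the curves track each other throughout, nutrient analyses become a sensible next move. Otherwise, report the joint effect of each feed and the environment it created. Adding temperature as a covariate will not reliably split them when only one diet gets hot.

6. To test heat itself, rear both diets with and without cooling, keeping ration, moisture and density fixed. Check that the cooled curves match. A smaller weight gap with cooling implicates heat.

How much weight such heating costs is still uncertain, so a peak alone would not prove that your leftovers are nutritionally adequate.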